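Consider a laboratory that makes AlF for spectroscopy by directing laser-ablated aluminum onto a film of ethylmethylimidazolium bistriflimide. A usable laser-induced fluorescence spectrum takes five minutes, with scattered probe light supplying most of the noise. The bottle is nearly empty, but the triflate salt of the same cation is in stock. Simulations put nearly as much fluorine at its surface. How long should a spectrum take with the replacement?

It could take all day. Both anions carry CF₃ groups, yet triflate gives a tenth as much AlF, or less. Exposure calculations omit the chemistry that follows impact. Competing reactions or AlF loss are the likely causes, although the mechanism is unproven.

Base the signal ratio r on the measured response of the anion itself. Against bistriflimide with the same cation, use 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Any untested anion needs a pilot that allows for a signal more than tenfold below the exposure estimate.

Multiply the averaging time by 1/r when signal shot noise dominates, or by 1/r² when background dominates. Here background stretches five minutes to roughly 8–17 hours. Tetrafluoroborate would keep the time near five minutes, despite exposing far less fluorine, so it is the better replacement for yield.

These ratios rest on few liquids and one apparatus. Check them by alternating the replacement with the remaining bistriflimide at identical, high fluence, integrating over ablation–probe delay and stopping before wall-scattered AlF returns.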